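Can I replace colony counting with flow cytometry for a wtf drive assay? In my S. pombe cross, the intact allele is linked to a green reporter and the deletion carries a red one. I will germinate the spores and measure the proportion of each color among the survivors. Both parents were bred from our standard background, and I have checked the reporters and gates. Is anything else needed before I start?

Yes, sequence the driver's closest paralogs in both parents, starting with antidote-only genes. Despite a shared background, gene conversion during an earlier cross could have turned one into a suppressor. It would rescue red spores, so even perfect gating would report weak or absent drive. Amplify each gene from unique flanks, Sanger-sequence all of it, and compare it with the reference and driver, watching the last exon and repeat counts. Nobody knows how often this happens. Test any suspect by comparing crosses with it present and deleted from both parents.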